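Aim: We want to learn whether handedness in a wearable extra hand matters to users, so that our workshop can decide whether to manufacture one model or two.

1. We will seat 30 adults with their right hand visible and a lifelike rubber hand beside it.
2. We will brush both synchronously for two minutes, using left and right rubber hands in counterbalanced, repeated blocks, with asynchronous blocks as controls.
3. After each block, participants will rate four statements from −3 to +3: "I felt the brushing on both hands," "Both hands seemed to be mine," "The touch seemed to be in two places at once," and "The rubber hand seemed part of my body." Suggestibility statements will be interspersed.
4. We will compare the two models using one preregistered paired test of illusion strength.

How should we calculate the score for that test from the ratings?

The four statements ask about two different experiences. Feeling brushing on both hands and feeling touch in two places concern where a sensation is located. The other two concern whether the rubber hand belongs to the body. My first inclination is to average all four, but that only works if changing handedness moves touch and ownership together, and nothing in the outline establishes that.

I can see why they might separate. Both models receive strokes timed to match those on the real hand, so either could attract some feeling of touch. The left model, however, has its thumb on the wrong side for a second right hand, which could weaken ownership while leaving the touch ratings fairly similar. If ownership differed by two points and touch by none, the average would show just one, nudging the workshop toward a single model. Equally, a difference confined to touch could be mistaken for rejection of the hand. I think this risk is substantial, though I cannot tell its size. High overall agreement among the items would not settle it, since people who rate everything highly can produce that agreement.

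I am less worried about order and fatigue, because the blocks are counterbalanced and repeated. One model simply looking more convincing should affect its asynchronous ratings too, so subtracting those should remove much of that advantage. The suggestibility statements can help reveal general agreeableness, but subtracting them as well would add noise, when a constant tendency to agree already cancels within each person.

For a hand meant to be worn as part of the body, ownership seems the closer match to the manufacturing question. I would therefore preregister the mean of "Both hands seemed to be mine" and "The rubber hand seemed part of my body." For each participant and model, average this across repeated blocks and subtract the asynchronous mean from the synchronous mean. Run the single paired test on the resulting right and left scores, and report the two touch items separately as a description. My one precaution is to specify beforehand how large a difference would justify a second model, and choose one model only if the confidence interval excludes it.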